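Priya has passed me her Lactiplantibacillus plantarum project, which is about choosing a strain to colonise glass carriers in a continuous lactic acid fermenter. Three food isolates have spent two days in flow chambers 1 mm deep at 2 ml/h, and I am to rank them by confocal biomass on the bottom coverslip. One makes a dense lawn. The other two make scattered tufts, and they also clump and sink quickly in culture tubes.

The sinking in tubes is what catches my eye. At such a slow feed, those tufts could simply be sediment, and I would be crediting two poor colonisers with biofilm. I will flush all chambers equally before taking stacks. With no standard setting to borrow, I will increase the flow over a spare lawn until loose cells clear while the lawn holds. Viewing the same fields before and after will show whether the tufts are anchored. Then I will stain with SYTO 9 and propidium iodide and rank only attached, viable biomass.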